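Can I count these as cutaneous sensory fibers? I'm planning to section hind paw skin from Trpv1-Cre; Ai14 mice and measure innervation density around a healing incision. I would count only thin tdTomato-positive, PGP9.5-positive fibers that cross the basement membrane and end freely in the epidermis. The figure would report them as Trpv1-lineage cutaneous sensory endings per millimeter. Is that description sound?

Yes, it is sound, and you can count them as planned.

The time to be careful with this driver is when you treat everything it labels as a pain or temperature neuron, or claim that an ablation spares proprioceptors. Trpv1-Cre also recombines in a subset of proprioceptors, which in newborn mice have endings in back muscles and boutons on median motor column neurons. Leg spindles and lumbar counts can overlook them, so a sparing claim calls for reporter mapping and a look at the trunk.

Your counting rule settles the matter, because you only accept fibers that end in the epidermis. Proprioceptors end in muscle spindles and tendon organs, and they don't innervate the epidermis. However many of them carry tdTomato elsewhere in the animal, none will enter your count. Your phrase "Trpv1-lineage" is also right, since the reporter records past Cre activity.

Back muscle and spinal cord sections would add nothing to this figure. Count the basement membrane crossings, divide by epidermal length, and use the description you proposed.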